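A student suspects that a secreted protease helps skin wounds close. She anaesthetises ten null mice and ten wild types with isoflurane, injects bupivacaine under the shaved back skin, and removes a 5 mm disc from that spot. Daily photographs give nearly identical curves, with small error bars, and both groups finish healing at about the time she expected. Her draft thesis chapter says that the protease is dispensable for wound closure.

**Question 1. Both groups were treated alike. Why is her conclusion premature?**

Equal treatment cancels out only if it affects both genotypes equally. Bupivacaine at the site can slow closure for days after the numbness fades, and it can take away the wild type's advantage. Two different healing rates then look the same. Finishing on schedule offers no reassurance, because wounds can catch up, and more mice would only measure the biased comparison more precisely.

**Question 2. What experiment and calculation would settle it?**

She must repeat the comparison without the drug. She should randomise each genotype concurrently to bupivacaine or saline, giving all four arms alternative pain relief agreed with veterinary staff. That analgesic may also affect healing and should be reported.

Dividing each daily area by the day 0 area gives f(t). Summing [f(t) + f(t+1)]/2 over daily intervals gives the area under the curve, which she should analyse separately for days 0–5. With one value per mouse, she estimates this interaction and its confidence interval:

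(null − wild type) with saline − (null − wild type) with bupivacaine.

Pilot variance should set group sizes for that contrast. Masking is indicated if the drug slows wild types and shrinks the genotype gap. She should confirm any deficit by applying protease and vehicle to paired wounds in null mice. She should also check expression in her strain and test another before generalising.

**Question 3. What can she write today?**

She can write, "No difference was detected under local bupivacaine. The drug may mask a difference, so the protease's contribution remains unresolved." She cannot claim that a hidden effect exists. Support for masking comes from a narrow set of conditions, and laboratories disagree about the drug's effects, so her own saline arms must decide.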